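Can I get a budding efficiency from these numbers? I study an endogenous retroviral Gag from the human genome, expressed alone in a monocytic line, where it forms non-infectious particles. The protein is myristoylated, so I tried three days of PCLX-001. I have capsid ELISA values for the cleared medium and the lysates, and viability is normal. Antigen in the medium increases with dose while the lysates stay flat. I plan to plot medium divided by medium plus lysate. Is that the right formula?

That plot could show budding improving when it has actually stopped. Your numerator includes soluble Gag as well as particles, and Gag that cannot assemble without myristate can apparently still get out of cells. For HIV-1 Gag in macrophage-like cells, supernatant antigen can go up around threefold with no detectable particles. No rearrangement of your two measurements can separate those pools.

You need a pellet measurement. After clearing at 3,000 g for 10 minutes, hold back an aliquot for ELISA and call it total supernatant antigen. Spin the remainder through 20% sucrose at roughly 120,000 g for an hour at 4°C, and blot equal proportions of the pellets for Gag. Then plot three treated-to-vehicle ratios, for total, pelleted and cellular Gag. Given your flat lysates and higher totals, a falling pellet would point to an assembly block with soluble release.

If a lane is blank, check that spiking the sample with vehicle medium before spinning restores it. The soluble explanation rests on limited evidence from a different Gag, so test the liquid above your cushion too.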